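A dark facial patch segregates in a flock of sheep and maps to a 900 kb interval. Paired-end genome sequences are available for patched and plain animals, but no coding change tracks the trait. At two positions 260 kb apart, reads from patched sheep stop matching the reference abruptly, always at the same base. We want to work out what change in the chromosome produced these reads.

The usual reasoning takes both positions as breakpoints and joins them, but this assumes that reads originate where they align.

Consider a read from sequence the reference lacks. It has no correct placement. If 50 of its 150 bases match a repeat elsewhere, the aligner may place those and clip the other 100. The similarity always ends at the same base, so the cluster is sharp. Only carriers supply such reads, so it tracks the patch. An intact site can therefore show both features of a real breakpoint.

Two tests follow from this.

First, an intact site has reference sequence between its flanks. Amplify across each position by long-range PCR from cleanly aligned flanks, allowing for oversized products, and sequence with long reads. Compare homozygotes of both types, since shorter alleles amplify preferentially.

Second, misplaced reads should move once their source is available. Splice the recovered allele, corrected with short reads, into the reference and remap the flock. If it explains everything, both clusters vanish and noncarriers show a deletion. A surviving cluster suggests misassembly or another variant.

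This argument establishes possibility, not frequency. Both sites could prove real.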